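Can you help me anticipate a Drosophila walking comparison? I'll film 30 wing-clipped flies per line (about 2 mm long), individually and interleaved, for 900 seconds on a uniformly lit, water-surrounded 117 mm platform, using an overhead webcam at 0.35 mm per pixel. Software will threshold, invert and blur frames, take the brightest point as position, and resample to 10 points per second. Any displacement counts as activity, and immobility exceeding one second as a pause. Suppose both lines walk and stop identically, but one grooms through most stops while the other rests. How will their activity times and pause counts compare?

Your tracker reports the brightest pixel of a blurred fly only about six pixels long. Grooming changes that silhouette and can flip the peak between neighbouring pixels, each flip registering as a 0.35 mm step. Camera noise affects both lines, but grooming adds steps mainly to one, and a single flip per second prevents a pause.

The grooming line will therefore probably appear active for longer despite identical walking. Its pause count could go either way: frequent flips erase pauses, while occasional flips split long stops into several. Discard movements below roughly 0.8 mm, about two pixels, and check that cutoff against video of grooming and slowly walking flies.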